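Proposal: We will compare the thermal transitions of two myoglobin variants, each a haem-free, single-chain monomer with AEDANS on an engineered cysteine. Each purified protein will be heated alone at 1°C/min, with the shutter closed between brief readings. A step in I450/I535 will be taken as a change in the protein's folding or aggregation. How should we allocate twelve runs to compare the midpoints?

Review: Bleaching would be the usual objection, but your brief exposures should keep it small.

I did pause over assigning a structural event from a probe's colour. In an assembly, the colour can change simply because the labelled member leaves and supplies different surroundings of its own. AEDANS on myosin's essential light chain can be bluer free than bound, so its blue step probably marks release, although it looks like burial. That ambiguity requires a partner to leave. Your proteins begin as lone chains, without even haem to lose, so your reading stands.

Use three independent preparations of each variant and run each twice, alternating variants through the day. Keep concentration, buffer and heating rate identical. Fit each normalized curve for its midpoint and width, average the duplicates, and compare the variants with three values apiece.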